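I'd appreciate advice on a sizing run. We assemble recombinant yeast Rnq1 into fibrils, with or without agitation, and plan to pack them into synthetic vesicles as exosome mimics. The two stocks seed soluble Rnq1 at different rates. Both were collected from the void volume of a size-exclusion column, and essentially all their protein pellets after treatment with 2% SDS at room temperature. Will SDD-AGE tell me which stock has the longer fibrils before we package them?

Yes, it suits these stocks. SDD-AGE misleads when samples contain small or detergent-sensitive oligomers, as cell-derived vesicles can. Those samples need mild glutaraldehyde cross-linking ahead of detergent, then SDS-PAGE. Your protein pellets essentially completely after SDS treatment, so it consists of the large, resistant polymers that agarose separates well.

Measure Rnq1 in fully denatured aliquots and load equal amounts, since overloading distorts smears. Give the samples ten minutes in 2% SDS loading buffer without heating. Run them in neighboring lanes of 1.5% agarose, with TAE and 0.1% SDS in both gel and tank, at low voltage. Include denatured Rnq1 to locate the monomer. Blot, probe, and plot intensity against distance from the well, scaling each trace to its total signal.

The stock whose distribution lies nearer the well has the larger polymers. Confirm the order with independently assembled batches, handled identically because shearing shortens fibrils. Any length difference is a candidate explanation for the seeding rates, although the gel alone cannot establish cause.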